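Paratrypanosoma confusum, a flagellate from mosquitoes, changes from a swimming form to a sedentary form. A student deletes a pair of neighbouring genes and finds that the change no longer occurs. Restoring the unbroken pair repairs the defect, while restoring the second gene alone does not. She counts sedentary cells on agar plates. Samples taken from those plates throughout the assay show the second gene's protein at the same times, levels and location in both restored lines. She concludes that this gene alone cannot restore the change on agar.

Trypanosomatid protein levels are set largely after transcription and can vary with the environment, so an expression check speaks for the conditions in which it was made.

Question 1. When would that make a failed rescue hard to interpret?

Answer. Trouble arises when protein is verified in culture but development is scored in an insect. The protein may be undetectable there even though its transcript is made. One must then stain insect-derived cells, stage for stage, against a rescuing whole-locus line.

Question 2. Does the student's experiment contain that gap?

Answer. It does not. Although the organism comes from mosquitoes, she measured protein on the very plates where she counted cells. She knows it was properly expressed during the period when the change should have occurred.

Question 3. What should she report?

Answer. She should keep her conclusion and present the counts with the protein data. The unbroken pair shows that the defect can be repaired, and the correctly expressed single gene fails to repair it. That gene is insufficient in this deletion background on agar.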